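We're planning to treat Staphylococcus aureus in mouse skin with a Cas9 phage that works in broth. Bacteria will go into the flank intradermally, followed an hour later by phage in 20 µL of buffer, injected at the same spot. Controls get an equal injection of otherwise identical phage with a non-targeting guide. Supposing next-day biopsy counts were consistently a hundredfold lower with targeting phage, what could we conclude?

Most readers will ask whether ordinary phage lysis could explain the drop, but your controls receive just as much of the same phage.

A subtler question is whether plain buffer gives a fair test of something that bacteria must spend time synthesizing. On the skin surface, such a volume evaporates in a quarter of an hour or so, and a good construct can appear inert, probably because the dried cells express little Cas9. That problem needs a site that loses its water. Yours is within the dermis, where tissue stays moist and injected Cas9 phage can kill well.

You could therefore conclude that guide-directed killing lowered the intradermal burden by about two logs. Keep the buffer, and report mean log₁₀ CFU for controls minus that for targeting phage, with a confidence interval.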